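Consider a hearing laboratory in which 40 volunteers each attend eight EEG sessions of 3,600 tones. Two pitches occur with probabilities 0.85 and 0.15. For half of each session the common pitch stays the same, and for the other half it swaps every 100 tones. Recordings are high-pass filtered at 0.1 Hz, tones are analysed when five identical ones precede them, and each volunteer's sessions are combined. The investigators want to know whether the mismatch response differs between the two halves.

The right analysis follows from how the sequence supplies trials.

Let independent tones have probabilities p and q. A run of k common tones followed by a rare one has probability pᵏq, and the reverse pattern has probability qᵏp. Among N tones, the expected number of eligible deviants is therefore about N(pᵏq + qᵏp). At p = 0.85, this is 0.067N for k = 5 and 0.128N for k = 2.

Next, let each trial carry noise σ, including drift that survives the filter. An average of n independent trials has variance σ²/n. The contrast of interest is deviant minus standard in the stable phase, less the same difference in the volatile phase. The four variances add, giving a standard error of σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), or 2σ/√n for equal cells.

In a single short session, five predecessors might leave 55 trials per cell. The error is then 0.27σ, enough to hide a small phase effect even when the overall mismatch is obvious. That is when the minimum should drop to two, which nearly doubles n.

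Here, each volunteer contributes eight sessions, or 14,400 tones per phase. The formula gives about 960 deviants per phase, with slightly fewer where swaps interrupt runs. Even if only 700 survive cleaning, the error is about 0.076σ, less than a third of the short-session value. Trials are plentiful, so the laboratory should keep its five-tone rule.

Label pitch changes after at least five identical tones as deviants, and take the sixth tone of each run as a standard. Reject artefacts and confirm the four counts. Compute each volunteer's contrast at prespecified central electrodes around 200 ms, and test the group mean against zero, reporting its confidence interval. Finally, repeat with preceding run lengths matched across phases to see whether local repetition accounts for any difference.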